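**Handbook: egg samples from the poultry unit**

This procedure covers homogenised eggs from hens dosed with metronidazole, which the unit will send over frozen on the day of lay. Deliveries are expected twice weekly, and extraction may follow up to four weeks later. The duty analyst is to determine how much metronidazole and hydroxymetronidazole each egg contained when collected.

1. Transfer deliveries directly to −20 °C. In the fridge, a month typically costs over half the drug and about three quarters of the metabolite, and low residues can disappear.
2. Analyse within one month of lay, because both compounds are stable frozen for that period.
3. Thaw only on extraction day, since internal standards cannot make up for earlier losses.
4. If a tube has been refrigerated for weeks, its original level is unrecoverable. Freeze it, record its history, and report a positive as "at least this much" and a negative as "inconclusive".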